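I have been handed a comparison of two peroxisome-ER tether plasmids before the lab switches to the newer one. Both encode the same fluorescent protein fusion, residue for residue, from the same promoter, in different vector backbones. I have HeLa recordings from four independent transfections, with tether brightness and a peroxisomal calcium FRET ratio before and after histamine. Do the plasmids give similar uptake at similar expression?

The encoded proteins are identical, linker included. Different linkers could alter delivery to peroxisomes and move the organelles around the cell, so equal brightness would not isolate spacing. I would then measure both and compare with and without ACBD5, since native contacts can conceal unequal rescue. Here there is only one tether, so the ordinary comparison will do. I will take cells of similar brightness, average baseline, peak and rise within each transfection, and report the paired differences between plasmids with confidence intervals.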